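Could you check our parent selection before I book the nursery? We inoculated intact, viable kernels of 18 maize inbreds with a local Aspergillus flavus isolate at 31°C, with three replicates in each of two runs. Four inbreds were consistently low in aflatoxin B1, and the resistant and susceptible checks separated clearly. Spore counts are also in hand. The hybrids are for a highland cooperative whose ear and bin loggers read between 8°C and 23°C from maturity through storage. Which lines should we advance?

A hasty ranking on raw averages could let one extreme flask decide the order, so begin by log-transforming the toxin values. Fit entry and run, and confirm that your four leaders stand apart from the susceptible check.

A 31°C ranking can mislead when grain will get hot. Living kernels may lose their resistance around 35°C while the fungus still makes plenty of aflatoxin, so parents for hot regions need a second, warmer screen. Your cooperative's grain peaks at 23°C, however, and never meets that stress. The customary assay suits your purpose, and you can select from the data you have. There is also little to gain from repeating it at bin temperature, where toxin may be too low to distinguish entries.

Advance the four, looking at their spore counts separately because low toxin does not guarantee low sporulation. As usual, test a separate batch with a shallow cut over the embryo to see how damaged grain fares. Book the nursery, and use field trials to establish preharvest resistance.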